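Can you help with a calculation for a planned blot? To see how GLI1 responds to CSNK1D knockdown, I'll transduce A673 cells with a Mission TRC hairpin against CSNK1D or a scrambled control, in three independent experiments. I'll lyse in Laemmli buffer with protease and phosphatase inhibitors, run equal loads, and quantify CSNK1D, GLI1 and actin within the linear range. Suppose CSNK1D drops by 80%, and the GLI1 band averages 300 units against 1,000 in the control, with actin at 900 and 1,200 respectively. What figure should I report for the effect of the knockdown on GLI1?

Let's start by putting each GLI1 band over its own actin. For the knockdown we have 300 divided by 900, or 0.333, and for the control we have 1,000 divided by 1,200, or 0.833. Dividing the first by the second gives 0.40.

Now, should we trust actin when it is 25% lower despite equal loads? That is within ordinary loading and transfer variation, and we are in the linear range, so correcting for it is reasonable. If the whole difference were a true fall in actin, the GLI1 reduction would be 70% instead of 60%. Nothing here points to that, and a total-protein stain would show it.

We should also ask whether the hairpin lowers GLI1 by silencing something else or stressing the cells. The scrambled control covers transduction and general hairpin expression, though not sequence-specific off-target effects. Such an effect would have to be substantial to explain this drop, whereas we have 80% depletion of the intended kinase and no sign of another cause. It also wouldn't alter the measured ratio. A second hairpin or a rescue would be the support for a stronger causal claim.

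So we report that actin-normalised GLI1 fell to 40% of the scrambled control, a 60% reduction, in cells with 80% CSNK1D knockdown by this hairpin. For the final figure, we calculate that ratio within each of the three experiments and give the mean and spread, without rescaling for the incomplete knockdown.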